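Can a response survive the loss of the machinery that normally drives it? In isolated mouse nerves, it can. Moderate lidocaine concentrations release the peptide CGRP through two ion channels, and deleting them abolishes release. A high concentration opens another route, so nerves lacking both channels release the peptide anyway.

The assay counts peptide without asking how it got out. Any test that records only a final product can be blind in this way.

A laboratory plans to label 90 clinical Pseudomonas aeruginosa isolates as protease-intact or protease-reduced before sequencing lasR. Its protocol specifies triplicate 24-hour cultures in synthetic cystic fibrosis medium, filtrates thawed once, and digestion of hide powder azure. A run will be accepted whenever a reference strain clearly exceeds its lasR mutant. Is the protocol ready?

Every label here rests on one product that different enzymes can liberate. If one set disappears while another keeps working, the loss goes unrecorded. The dye is the counterpart of CGRP, and the lasR mutant that of the knockout nerve. Proteases beyond LasR's control could supply the second route, though this remains conjecture. The resulting error would be too many intact isolates, some apparently contradicting their sequences.

The protocol therefore needs revising. Hide powder does miss the protease loss of some clinical lasR mutants, even when the reference pair passes. The nerve experiment is rescued by a lower dose, but this one needs different substrates.

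Measure casein clearing around 6 mm disks carrying 30 µL of density-matched filtrate, after 16 hours on milk agar at 37°C. Measure elastin digestion with Elastin-Congo Red. Place each cutoff between proficient and deficient controls, preferably including clinical pairs. Assign a label when both assays agree, repeat those that disagree, and report persistent splits by substrate.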